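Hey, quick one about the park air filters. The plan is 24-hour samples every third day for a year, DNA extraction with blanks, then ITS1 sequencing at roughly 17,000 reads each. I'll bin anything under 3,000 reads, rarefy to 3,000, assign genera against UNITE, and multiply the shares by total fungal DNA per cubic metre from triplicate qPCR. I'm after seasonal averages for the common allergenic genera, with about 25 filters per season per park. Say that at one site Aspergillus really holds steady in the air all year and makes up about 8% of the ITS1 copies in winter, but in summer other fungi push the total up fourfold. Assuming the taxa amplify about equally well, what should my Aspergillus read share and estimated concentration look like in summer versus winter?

Rarefying to 3,000 drops over 80% of a typical library, so I checked whether enough Aspergillus survives in summer. You'd expect about 240 reads per filter in winter and 60 in summer, giving relative counting errors of roughly 6% and 13%. Across 25 filters, those shrink to roughly 1% and 3%, and random subsampling doesn't bias the average share. That's ample for a genus this common.

Your read share should fall from about 8% in winter to about 2% in summer, while the estimated concentration stays flat, because 2% of a fourfold larger total equals 8% of the original. The lower summer share just reflects dilution by other fungi.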